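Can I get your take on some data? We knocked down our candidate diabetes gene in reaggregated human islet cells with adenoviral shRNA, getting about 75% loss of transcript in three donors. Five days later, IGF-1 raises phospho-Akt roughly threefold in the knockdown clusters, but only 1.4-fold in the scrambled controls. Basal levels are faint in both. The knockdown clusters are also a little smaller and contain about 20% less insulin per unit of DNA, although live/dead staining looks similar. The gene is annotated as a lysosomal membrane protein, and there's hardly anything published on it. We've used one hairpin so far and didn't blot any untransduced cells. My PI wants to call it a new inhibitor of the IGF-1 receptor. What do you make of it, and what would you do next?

It's a promising lead, but "inhibitor of the IGF-1 receptor" is premature. Akt is several steps downstream, and three donors can't exclude an off-target effect of one hairpin. If the effect is specific, my bet is lower mTORC1 activity. Cultured human islets can resist IGF-1 through mTORC1/S6K1 feedback on IRS proteins, though this varies between labs and needs checking in yours. Since mTORC1 is activated on lysosomes, your knockdown could relieve that feedback. Altered receptor trafficking or degradation is also possible, as is less desensitization from secreted insulin.

I'd work in this order:

1. Repeat with untransduced clusters and a second hairpin at matched viral doses. If untransduced clusters also respond threefold, the scrambled virus is suppressing signaling. If they stay near 1.4-fold, suspect existing resistance.
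2. Compare stimulated phospho-Akt over total Akt directly on one blot, because faint basal bands make fold changes unreliable.
3. Blot phospho-S6 over total S6, and damp mTOR with 10 to 50 µM MSDC-0160 for 90 minutes, with and without IGF-1. Lower phospho-S6 after knockdown, with the drug boosting only the controls' response, would support feedback relief.
4. Rescue with an shRNA-resistant cDNA, or confirm by CRISPR in EndoC-βH1 cells if islets are scarce, though the line may lack this resistance.
5. Measure total, surface and phosphorylated IGF-1 receptor over 5 to 60 minutes. More receptor or prolonged phosphorylation suggests altered turnover, whereas unchanged activation points downstream. An EGF challenge will test selectivity.
6. Check secreted insulin, beta-cell fraction, LC3-II and p62. Smaller, insulin-poor clusters could reflect low mTORC1, lysosomal dysfunction or earlier cell loss that live/dead staining misses.

For now, you can tell your PI that this hairpin is associated with a larger Akt response to IGF-1 and lower insulin content.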